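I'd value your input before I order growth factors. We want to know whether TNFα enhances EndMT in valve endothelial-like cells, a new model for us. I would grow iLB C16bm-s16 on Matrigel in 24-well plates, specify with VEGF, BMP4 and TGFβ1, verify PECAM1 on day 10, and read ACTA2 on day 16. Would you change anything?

Yes, change the specification. That mixture can give convincing day-10 endothelium that turns mesenchymal by day 16 uninduced, obscuring any TNFα effect. Prepare progenitors in E6 with Wnt3a/BMP4 followed by FGF2/BMP4, then use 100 ng/mL VEGF alone from day 4, keeping controls in it to the end.

Outcomes differ among labs, so stain your uninduced wells for PECAM1, NFATC1 and ACTA2 on days 10 and 16. Expect the endothelial markers to largely persist, with around 15% of cells ACTA2-positive at the end. Measure the TNFα effect in those batches.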